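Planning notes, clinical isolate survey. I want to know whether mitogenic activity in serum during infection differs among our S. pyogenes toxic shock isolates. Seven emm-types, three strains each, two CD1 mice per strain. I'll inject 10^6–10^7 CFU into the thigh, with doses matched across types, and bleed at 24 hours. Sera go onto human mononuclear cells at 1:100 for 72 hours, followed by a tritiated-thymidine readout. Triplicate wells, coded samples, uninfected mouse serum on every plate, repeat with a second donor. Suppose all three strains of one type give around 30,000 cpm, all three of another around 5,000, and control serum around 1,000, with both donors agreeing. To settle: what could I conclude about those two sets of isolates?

I could conclude that, at matched doses in this model, the first set of isolates generates more serum mitogenic activity at 24 hours than the second. The second set is still active, at about five times control, against thirty times for the first.

The separation holds across three strains per type and both donors, so one odd mouse, strain or donor is a poor explanation. Coding guards against handling bias, and uninfected serum shows how little mouse serum contributes by itself.

Could the weaker isolates simply grow or spread less well in the thigh? They could, but that would be one cause of the difference, and the difference would still be real. My question is how much activity reaches the serum during infection, which already includes growth, secretion and clearance. Bacterial burden would only matter for a claim about output per bacterium.

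I'll report a sixfold difference in thymidine uptake at 1:100, with strain as the unit of replication. Since proliferation is not linear with dose, that figure describes the cell response and is not a concentration ratio.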